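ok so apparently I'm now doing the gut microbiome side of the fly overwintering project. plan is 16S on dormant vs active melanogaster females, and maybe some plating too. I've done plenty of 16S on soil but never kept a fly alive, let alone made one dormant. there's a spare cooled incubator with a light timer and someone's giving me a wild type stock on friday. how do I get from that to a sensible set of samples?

Expand the stock at 25°C on standard food, allowing ten days per generation and two generations. Collect females within four hours of eclosion and keep them at 11°C, with ten hours of light, for three weeks. Arrest is usually deepest around then, with yolk common both earlier and by six weeks. Timing can vary by strain, so pilot weeks 2, 3 and 4, and dissect some at harvest to confirm yolk-free ovaries.

Keep virgin siblings at 25°C as controls, sampling at one and three weeks. Add a group rewarmed for a week, though temperature and dormancy remain confounded. Match food batches and transfer schedules, since food reseeds the gut.

Aim for six vials of 20 per group, pooling five to ten guts per vial from surface-sterilised flies. Biomass is far below soil, so sequence blanks and food. Plate homogenate dilutions on MRS and mannitol agar at 30°C.

PCR the stock for Wolbachia first, as it can swamp your reads.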